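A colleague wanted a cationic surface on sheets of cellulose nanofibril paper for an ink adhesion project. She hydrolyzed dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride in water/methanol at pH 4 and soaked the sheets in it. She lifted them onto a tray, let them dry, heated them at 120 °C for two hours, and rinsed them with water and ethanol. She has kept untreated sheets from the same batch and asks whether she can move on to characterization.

She can go ahead, because this is a reasonable use of conventional acidic silanization.

The pH becomes a problem with this reagent when cellulose is washed between the bath and the oven. Silanols condense slowly at pH 4, which is probably why an early wash can strip away almost the whole treatment. A procedure in that order calls for about a day of reaction near pH 8, with some aggregates accepted as the price of retention.

Her sheets were dried and heated before they met any rinse. The silane in the absorbed liquid stayed on the paper as the solvent evaporated, and it was still there to condense in the oven. She has no reason to repeat the work in an alkaline bath, which could leave unwanted particles on a printing surface.

The usual characterization is enough. She should compare rinsed and untreated sheets by infrared spectroscopy, looking for alkyl bands near 2850 and 1467 cm⁻¹, and measure the surface zeta potential. Added bands and a positive charge would establish a retained cationic coating, although they would not prove covalent attachment.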